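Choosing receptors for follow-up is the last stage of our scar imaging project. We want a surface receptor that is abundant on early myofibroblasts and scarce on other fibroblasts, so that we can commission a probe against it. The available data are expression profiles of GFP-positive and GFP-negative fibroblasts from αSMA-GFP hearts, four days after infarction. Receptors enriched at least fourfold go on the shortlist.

1. Hold the shortlist, because this early the reporter can miss around 80% of αSMA-positive cells, even though green cells are mostly genuine. Myofibroblasts could make up nearly half the comparator, leaving a perfectly specific receptor only about twofold enriched.
2. Stain matched GFP-negative fibroblasts for αSMA, since the evidence is sparse and contamination varies.
3. If many stain, rebuild the profiles from antibody-sorted cells, because tighter GFP gates cannot remove them. A validated harvest around day 10 also works, but describes later receptors.
4. Apply the cutoff only then, to avoid discarding good candidates.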